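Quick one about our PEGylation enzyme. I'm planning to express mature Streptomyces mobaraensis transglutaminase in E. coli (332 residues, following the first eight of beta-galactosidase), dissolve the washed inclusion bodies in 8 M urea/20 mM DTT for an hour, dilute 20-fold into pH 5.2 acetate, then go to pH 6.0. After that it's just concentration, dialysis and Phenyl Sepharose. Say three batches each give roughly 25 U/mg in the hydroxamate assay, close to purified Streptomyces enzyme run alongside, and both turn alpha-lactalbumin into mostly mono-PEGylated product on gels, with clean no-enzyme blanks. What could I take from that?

You could conclude that this route reproducibly gives active, refolded transglutaminase that matches the Streptomyces enzyme in both assays and is a workable replacement for PEGylating alpha-lactalbumin.

The main question with any refold is whether much of the soluble protein is misfolded. If it were, it would add milligrams without adding units, and specific activity would fall. Roughly 25 U/mg, close to the native enzyme measured alongside, means that most of your purified protein is probably folded correctly, with its catalytic cysteine intact. It also means that the eight extra residues cost little or no activity. That is reasonable, since a short beta-galactosidase sequence is unlikely to block the active site as the natural propeptide does. The enzyme has no disulfides to rebuild either, and three agreeing batches make a lucky refold unlikely.

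The hydroxamate assay uses a small peptide substrate, so the gels add something useful: your enzyme also accepts a protein and the PEG reagent, and gives the same preference for a single attachment under those conditions. The clean blanks show that the shifted band depends on the enzyme.

I'd go ahead and use it, dosing by hydroxamate units as you do with the native enzyme. Record the total units recovered per litre of culture so you know how large to make each prep.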